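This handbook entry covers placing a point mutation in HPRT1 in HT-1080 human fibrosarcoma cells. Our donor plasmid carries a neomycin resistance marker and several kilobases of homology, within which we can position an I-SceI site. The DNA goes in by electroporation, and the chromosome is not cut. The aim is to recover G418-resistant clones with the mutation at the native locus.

1. Position the site about 1 to 1.2 kb from the mutation, with homology on both sides, because closer edits are often lost.
2. Leave the donor circular. Digesting it beforehand can cost about two thirds of the colonies and may leave no targeted clones.
3. Electroporate 10 micrograms of donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL, so that recombinogenic ends appear after delivery.
4. Pilot both donor forms with equal total DNA, comparing colonies per viable cell, because this advice rests on narrow evidence.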